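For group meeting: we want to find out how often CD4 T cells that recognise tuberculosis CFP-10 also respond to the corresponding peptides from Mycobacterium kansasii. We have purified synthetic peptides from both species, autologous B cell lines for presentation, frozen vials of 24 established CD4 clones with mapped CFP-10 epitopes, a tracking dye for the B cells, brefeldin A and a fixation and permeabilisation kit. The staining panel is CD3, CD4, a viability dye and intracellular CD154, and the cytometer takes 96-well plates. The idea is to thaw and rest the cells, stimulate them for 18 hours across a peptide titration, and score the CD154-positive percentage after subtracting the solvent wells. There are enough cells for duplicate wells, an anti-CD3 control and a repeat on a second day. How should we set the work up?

The B cells will present our peptides, but they also carry CD40, which engages surface CD154 and promotes its loss. That could undermine a surface stain. We are staining intracellularly, however, and brefeldin A holds new CD154 inside the cell, so a CD40-blocking antibody should add little. B cells can also stick to T cells or express some CD154 themselves, but the tracking dye and ordinary singlet gating deal with that.

Brefeldin A in turn stops fresh class II molecules reaching the surface. This would matter for whole protein, whereas our peptides can load onto molecules already there. Overnight exposure will probably cost some viability, though we doubt it will be enough to obscure a clonal response, and the viability dye and anti-CD3 wells will expose any clone that copes badly. Fixation can alter staining, and activation lowers surface CD3 and CD4, but a normally generous gate should retain the responders.

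The peptides bring solvent with them, and recently expanded clones may have residual CD154, both of which the solvent wells account for. High peptide concentrations could make feeble recognition look like full cross-reactivity, but the titration will show that as a displaced curve. Each clone's tuberculosis peptide also tells us whether a negative kansasii result is interpretable. We are fairly confident that the design covers the plausible failures, although the frequency will describe these 24 clones rather than all CFP-10-specific cells.

We will go ahead as proposed, combining rested clones with dyed autologous B cells and running both species' titrations in duplicate on the same plate, beside the solvent and anti-CD3 wells. Brefeldin A goes in after the customary two hours, and at 18 hours we stain and score CD154 among live, tracker-negative CD4 T cells. After the second day's repeat, we will report how many tuberculosis-responsive clones also respond to kansasii, alongside their background-subtracted dose curves.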